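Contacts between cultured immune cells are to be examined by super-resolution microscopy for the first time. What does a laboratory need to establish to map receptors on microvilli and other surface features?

The main thing to establish is a preparation that preserves microvilli and immobilises receptors, with an independent membrane label. Microvilli are only about 100 nm wide, so without that reference, a receptor cluster may simply be extra membrane.

I would work in this order:

1. Choose the method with your imaging facility. Start with 3D STED for contacts between cells, which usually lie several microns above the glass. dSTORM gives about 20 to 30 nm lateral resolution and works best near the coverslip. SIM suits live imaging but resolves only about 100 nm.
2. Make contacts reproducibly. Jurkat cells with superantigen-loaded Raji cells, mixed 1:1 for 5 to 30 minutes, are a standard test. Use #1.5H coverslips, remembering that poly-L-lysine can alter microvilli and signalling. Supported bilayers offer an easier, flat interface.
3. Fix gently. Start with prewarmed 4% formaldehyde plus 0.1 to 0.2% glutaraldehyde for 15 to 30 minutes, then quench with fresh 0.1% sodium borohydride. Formaldehyde alone can leave receptors mobile enough for antibodies to cluster them. Check that your epitopes survive.
4. Label receptors after fixation and before any detergent. Titrate directly conjugated Fabs or nanobodies, using STAR 635P for STED or Alexa Fluor 647 for dSTORM. Add a fixable membrane dye, with L-selectin as a microvillar marker on resting lymphocytes.
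5. Validate the measurement. Include knockout or receptor-negative cells, single labels and unstimulated pairs. Align channels with multicolour beads, and correct dSTORM data for drift and repeated blinking, which creates false clusters.
6. Define the readout beforehand, such as receptor signal per unit membrane on tips, shafts and cell body. Aim for 20 to 30 contacts per condition in each of three independent experiments.

Begin with one abundant receptor on isolated cells, and compare their shape with scanning EM. If microvilli look flattened, try fixing in suspension. If the contact centre looks empty, check with a tagged receptor, because antibodies may not enter the cleft.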